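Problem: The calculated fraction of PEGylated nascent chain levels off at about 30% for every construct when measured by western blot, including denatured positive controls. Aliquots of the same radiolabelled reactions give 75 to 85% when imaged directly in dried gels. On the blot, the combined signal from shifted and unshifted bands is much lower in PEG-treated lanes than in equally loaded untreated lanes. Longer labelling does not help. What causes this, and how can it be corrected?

The blot is under-detecting the PEGylated chains. The dried gels show that labelling works, and the loss of total signal in PEG-treated lanes shows that the shifted material is being missed. The likeliest cause is poor transfer of the bulky conjugate out of the gel, followed by PEG masking the epitope, and then poor retention on the membrane.

The radiolabel can distinguish these in one experiment. Run treated and untreated samples in duplicate, dry one set, and blot the other with a second membrane behind the first. Image both membranes and the post-transfer gel, then probe the first membrane and image its radioactivity again.

If the shifted band remains in the gel, use a lower-percentage gel and a cold wet transfer, for example overnight at 30 V with 10% methanol and 0.02 to 0.05% SDS. If it is on the membrane in the right proportion but gives little antibody signal, try a polyclonal antibody or a tag further from the cysteine. If it reaches the second membrane or washes off during probing, use 0.2 µm PVDF, omit SDS from the transfer buffer and dry the membrane before rewetting and blocking. A smaller PEG, such as 2 kDa, can help with all three, but it reaches further into the ribosome tunnel, so accessibility must be recalibrated. Accept a revised protocol only when the denatured control reads 75 to 85% and total signal matches the untreated lane.

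The simplest correction is to quantify from the dried gels, dividing shifted signal by shifted plus unshifted signal. Where a western is unavoidable, measure loss of the unshifted band instead. The PEGylated fraction is one minus the ratio of that band in treated and untreated lanes, which requires replicates, exposures in the linear range and a loading control unaffected by PEGylation. Existing blots may be recoverable this way, but a single correction factor is unsafe because the detection loss can vary between constructs.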